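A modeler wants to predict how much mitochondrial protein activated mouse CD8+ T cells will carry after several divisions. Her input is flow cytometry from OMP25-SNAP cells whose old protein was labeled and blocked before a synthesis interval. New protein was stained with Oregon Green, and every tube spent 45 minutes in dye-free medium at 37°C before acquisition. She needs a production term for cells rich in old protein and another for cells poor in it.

Start with what reaches the detector. Let t be the time spent warm after labeling. A subset's median fluorescence F(t) includes background B(t), measured in time-matched tag-negative cells. Its specific signal is therefore

S(t) = F(t) − B(t).

Warm cells keep delivering labeled mitochondria to lysosomes, where protein is degraded and Oregon Green can be quenched. Defining retention as R(t) = S(t)/S(0) gives

S_poor(t)/S_rich(t) = [S_poor(0)/S_rich(0)] × [R_poor(t)/R_rich(t)].

The model needs the first bracket. Equal timing removes the second only if retention is equal, but cells poor in old protein lose new label fastest. Her data would thus understate their production, and adding a clearance term would count that loss twice.

She must measure S(0) directly. After labeling, she should wash two or three times at 4°C and acquire immediately from ice, confirming signal clearly above tag-negative and freshly blocked controls. Parallel aliquots at 37°C, with vehicle or 20 nM bafilomycin A, give R at 30, 60 and 120 minutes and test for lysosomal loss.

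Even S(0) includes earlier turnover, and R cannot separate quenching from destruction, so neither is an absolute rate.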